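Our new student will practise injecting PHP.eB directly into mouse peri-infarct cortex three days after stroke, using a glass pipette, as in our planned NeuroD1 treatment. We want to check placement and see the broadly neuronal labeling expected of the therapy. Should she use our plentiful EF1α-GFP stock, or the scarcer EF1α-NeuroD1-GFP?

Whenever a marker replaces a therapeutic gene, I ask whether the two label the same cells under those conditions, since a shared vehicle doesn't ensure it. These vectors diverge sharply when given intravenously at reperfusion: a week later, about half the reporter's labeled cells are endothelial, against very few of the therapy's. The reason is unknown, but the mismatch depends on how and when they are delivered.

Your student will inject into the brain on the third day, and under those conditions both mainly label neurons. That is all the agreement her exercise requires.

Use the GFP stock. Have her inject at the planned coordinates, volume and rate, then locate the track and check GFP against NeuN as usual.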